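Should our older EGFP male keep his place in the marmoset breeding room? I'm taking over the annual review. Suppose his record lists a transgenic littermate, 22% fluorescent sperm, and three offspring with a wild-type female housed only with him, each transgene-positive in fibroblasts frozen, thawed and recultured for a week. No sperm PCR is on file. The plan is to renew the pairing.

The littermate and the flow reading make me pause. A non-carrier born alongside a transgenic sibling can have something like a third of his sperm in the EGFP gate, with none of the transgene detectable in sperm DNA. If this were an untried male, I'd require positive PCR on his sperm and on his own depleted fibroblasts before giving him a mate.

But he has offspring, so I'll go through what they establish.

First, could the transgene have come from their mother? She is wild-type, so it came from the sire.

Second, is he the sire? She is housed with no other male, so I have no reason to question that.

Third, are the young really carriers? Positives from blood or untreated skin could reflect a littermate's cells. These calls come from fibroblasts that were frozen, thawed and grown for another week, comfortably beyond the 5 days required. They count as confirmed.

Fourth, would sperm PCR change my decision? I'd be using it to judge whether he is likely to pass on the transgene, and he has demonstrably done so. That holds whether his sperm glow from their own EGFP or for some other reason. Collecting another ejaculate or taking a biopsy would add nothing to this review.

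Fifth, what goes in the record? I'll cite the three offspring as the evidence of germline transmission. The 22% can stay as an observation, but I won't use it to forecast litters or compare him with other males, because it doesn't count transgenic sperm.

Future infants will get our ordinary genotyping, with a first PCR screen on blood or skin, negatives accepted, and positives confirmed in treated fibroblasts. For the male himself, I have all I need. I'm renewing the pairing without ordering sperm PCR.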